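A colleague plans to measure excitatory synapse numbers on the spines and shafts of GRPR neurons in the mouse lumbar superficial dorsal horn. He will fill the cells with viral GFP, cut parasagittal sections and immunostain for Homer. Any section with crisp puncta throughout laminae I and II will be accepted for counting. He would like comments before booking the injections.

Most people would start with Homer too, but it labels many synapses on GRPR neurons very weakly, making an undercount likely. Crisp surrounding puncta offer no protection, and neither does normal Homer1 mRNA. He should add Cre-dependent AAV9.flex.PSD95-tagRFP to the GFP injection. It uncovers sites Homer hardly shows, although the gain in counts is unquantified. He should select puncta on co-expressing dendrites without viewing boutons, then verify their glutamatergic partners. Book the injections with both viruses, and include GFP-only mice to check for possible overexpression effects on spine density.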